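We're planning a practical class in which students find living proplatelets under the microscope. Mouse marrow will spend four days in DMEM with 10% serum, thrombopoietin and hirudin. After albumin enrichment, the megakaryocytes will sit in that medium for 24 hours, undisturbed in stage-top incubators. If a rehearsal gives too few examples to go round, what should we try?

Fragile extensions breaking in transit would be the obvious fear, but your dishes never move.

I would look instead at leaving cells in a growth-promoting environment once they have grown enough. A behaviour tied to one cell cycle phase can stay rare while cells are being urged on to the next. Proplatelet formation belongs almost wholly to G1, and your serum probably supplies that urging. Students could be left searching fields of round cells, and you might use extra mice needlessly.

Try removing serum for the last day only. This can bring more cells to form proplatelets, seemingly by keeping them in G1. After the usual maturation and gradient, rinse gently without serum and resuspend straight away in warm, serum-free DMEM. You can omit hirudin at that point, even though these are marrow cells.

Not every lab sees a gain, so rehearse both media on at least three separate preparations, with equal thrombopoietin. Choose whichever gives more living, proplatelet-bearing cells per dish at 24 hours.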